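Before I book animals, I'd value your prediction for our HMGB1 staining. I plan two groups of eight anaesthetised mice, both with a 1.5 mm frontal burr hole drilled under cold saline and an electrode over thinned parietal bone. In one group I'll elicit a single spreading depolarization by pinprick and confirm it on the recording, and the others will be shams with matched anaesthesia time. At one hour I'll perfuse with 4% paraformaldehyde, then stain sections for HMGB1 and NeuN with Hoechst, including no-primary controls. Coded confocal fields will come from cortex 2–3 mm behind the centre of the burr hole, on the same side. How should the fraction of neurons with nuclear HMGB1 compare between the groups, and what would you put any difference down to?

I expect nearly all resting cortical neurons to hold HMGB1 in their nuclei. Spreading depolarization imposes a large ionic and calcium load that can move HMGB1 out of the nucleus and promote its release without killing the cell. The wave travels at roughly 3 mm per minute, so it should reach your sampling area in about a minute, and an hour is a reasonable interval for seeing nuclear loss.

My first concern is that only one group gets a penetrating wound, and damaged cells also lose HMGB1. To explain the result, though, that damage would have to reach fields 2–3 mm from the centre of the hole, or 1.25–2.25 mm beyond its rim. A fine pinprick injures tissue over roughly a few hundred micrometres. Barring a substantial bleed, it falls well short, whereas the wave readily covers that distance.

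I also wonder whether drilling or thinning could injure the cortex or trigger unnoticed waves in shams, especially before recording begins. That would shrink the difference, but it would have to happen in many shams to erase it. Cold saline and recording through unbreached parietal bone make that unlikely, and both groups share the surgery and anaesthesia.

Finally, stressed neurons can lose NeuN staining, which could drop the affected cells from the count. I would not expect much outright loss after one wave in normally perfused cortex, and you can see whether NeuN counts hold steady against Hoechst in the same images.

I predict a lower fraction of neurons with nuclear HMGB1 in the pinprick group, with shams remaining mostly positive. The loss should be partial, with many neurons retaining signal and some showing cytoplasmic staining. I would attribute it to HMGB1 translocation and probable release caused by the spreading depolarization, and I would go ahead with the design as described.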